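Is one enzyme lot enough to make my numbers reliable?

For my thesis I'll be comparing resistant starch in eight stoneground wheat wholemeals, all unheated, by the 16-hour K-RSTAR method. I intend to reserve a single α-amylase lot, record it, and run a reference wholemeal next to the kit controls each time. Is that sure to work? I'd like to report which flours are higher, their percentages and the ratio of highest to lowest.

It removes lot differences from your comparison, but doesn't establish that the percentages are accurate. Another pancreatic α-amylase lot can give double the wholemeal value while leaving kit controls and purified high-amylose bread wheat starch virtually untouched. Flours may also shift unequally, altering your ratio.

Go ahead, and report the lot alongside the percentages. Before switching or pooling lots, run all eight flours and a kit control in triplicate with both, and combine only if they agree. For the ratio, measure those two flours with two lots and claim what both support.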